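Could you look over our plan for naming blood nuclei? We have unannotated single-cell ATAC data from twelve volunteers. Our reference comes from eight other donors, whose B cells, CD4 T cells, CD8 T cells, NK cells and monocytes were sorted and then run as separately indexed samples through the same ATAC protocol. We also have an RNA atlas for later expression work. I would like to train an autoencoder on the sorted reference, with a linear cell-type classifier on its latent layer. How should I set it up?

Your design is sensible. An attached classifier becomes a concern when it learns from RNA labels alone while the model must also align unpaired ATAC cells. Better separation of the RNA types then need not carry over, and transfer can get worse. Your labels belong to ATAC profiles made with the same protocol as your unknowns. The loss directly rewards the accessibility differences you will use for prediction, so go ahead.

1. Apply the same filters for fragment count, transcription start site enrichment and doublets to both collections. Check the sort purities, since impurities become label errors.
2. Divide the reference by donor, with four for training, two for tuning and two for a final test.
3. Call peaks within each sorted population of the training donors, merge them, and count every sample against that common set.
4. Train with reconstruction loss + λ × cross-entropy on the sort labels. If the populations differ greatly in size, weight each inversely to its cell count.
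5. Try several weights, such as 0.1, 1 and 10, with three seeds each. Pick the one with the best balanced accuracy on the tuning donors. To get that score, calculate the fraction of each population called correctly and average the five fractions.
6. Evaluate once on the test donors. Read the confusion matrix, paying particular attention to CD4 versus CD8 T cells and CD8 T versus NK cells.
7. Run the twelve volunteers through the trained model and take the classifier's calls. Confirm that the resulting groups show accessibility at the expected marker genes.

Unsorted blood will contain some types you did not collect, such as dendritic cells. Inspect separate clusters even when their scores are high, and leave them unassigned if their markers disagree with the call. You don't need the RNA atlas for this step.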